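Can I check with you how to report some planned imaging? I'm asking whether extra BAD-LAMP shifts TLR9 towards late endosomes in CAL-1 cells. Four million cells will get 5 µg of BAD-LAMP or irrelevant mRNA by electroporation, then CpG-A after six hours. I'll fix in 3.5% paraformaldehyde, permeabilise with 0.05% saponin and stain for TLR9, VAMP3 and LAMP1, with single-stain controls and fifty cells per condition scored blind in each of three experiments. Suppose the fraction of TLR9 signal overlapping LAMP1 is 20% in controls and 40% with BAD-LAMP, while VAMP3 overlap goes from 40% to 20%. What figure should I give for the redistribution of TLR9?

On its face, that's a shift of 20 percentage points towards LAMP1 compartments. Could extra membrane protein simply be scrambling the endosomes? If the compartments merged or swelled indiscriminately, I'd expect TLR9 overlap with both markers to hold or rise, yet VAMP3 overlap halves. Six hours of expression before stimulation also leaves limited time for wholesale remodelling. And your figure describes where TLR9 sits, whatever mechanism puts it there.

So I'd keep the straightforward reading. Report that LAMP1 overlap rose by 20 percentage points, from 20% to 40%, while VAMP3 overlap fell by 20 points, from 40% to 20%, with uncertainty calculated across the three experiment means.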